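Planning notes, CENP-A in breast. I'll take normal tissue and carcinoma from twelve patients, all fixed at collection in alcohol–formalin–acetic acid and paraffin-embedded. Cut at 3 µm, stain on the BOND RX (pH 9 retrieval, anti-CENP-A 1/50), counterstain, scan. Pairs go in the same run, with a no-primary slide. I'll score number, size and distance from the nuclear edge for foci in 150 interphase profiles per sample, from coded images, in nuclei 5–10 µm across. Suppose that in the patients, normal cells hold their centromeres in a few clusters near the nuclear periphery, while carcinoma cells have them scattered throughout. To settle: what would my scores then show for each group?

My first question is whether the arrangement in the patient survives to the slide. Fixation and embedding shrink nuclei, and could conceivably shift or merge centromeres. But alcohol–formalin–acetic acid fixes chromatin promptly, and shrinkage of roughly 10 to 20% mostly rescales the pattern. To erase or invent this contrast, processing would have to move centromeres by a micrometre or more, and differently in the two tissues. With identical fixation at collection and paired staining, I think that unlikely. Retrieval and chromogen spread may blur close neighbours together, but won't gather scattered centromeres at the rim.

Then there is the section geometry. A 3 µm slice contains only about a third to two thirds of a nucleus 5–10 µm across, so I'll miss foci. A peripheral cluster in a slice near a nuclear pole can also look central. However, in a central slice of an 8 µm nucleus, projection moves a surface focus inward by only about 0.3 µm, whereas uniformly scattered foci average roughly 1.3 µm from the edge. Off-centre cuts will narrow that gap, but my minimum diameter excludes the smallest caps. Carcinoma nuclei tend to be larger, which by itself increases edge distances, so I'd also express distance as a fraction of profile radius.

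I therefore expect my scores to reflect the supposed difference. Normal profiles should show a few relatively large foci, mostly close to the nuclear edge, with occasional empty profiles or apparently central spots. Carcinoma profiles should show more numerous, smaller foci spread across the nucleus, with a greater mean distance from the edge and a broader distribution. The counts will be resolvable foci per section, well below the full centromere number, but the contrast between the groups should be clear.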